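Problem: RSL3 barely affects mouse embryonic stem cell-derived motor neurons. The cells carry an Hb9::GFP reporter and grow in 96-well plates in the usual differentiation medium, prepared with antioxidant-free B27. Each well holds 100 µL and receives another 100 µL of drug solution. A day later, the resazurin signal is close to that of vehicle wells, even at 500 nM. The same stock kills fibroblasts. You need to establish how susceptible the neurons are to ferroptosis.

Look first for β-mercaptoethanol (BME), often included at about 0.1 mM. Because it bypasses cystine import, it may seem irrelevant to a downstream GPX4 inhibitor. Nevertheless, it can block RSL3 killing, and switching B27 leaves it in place.

1. Review every ingredient for thiols and other antioxidants. Prepare treatment medium and drug dilutions without BME. Rinse gently and replace the old medium fully, since adding 100 µL of BME-free solution to 100 µL merely halves the concentration. This step matters most.
2. Plate one differentiation as two arms, restoring BME to one. Match density and all other supplements, and verify that vehicle-treated neurons tolerate withdrawal.
3. Expose both arms for 24 hours to twofold RSL3 dilutions from about 2 µM to below 1 nM. Unprotected neurons may die at low nanomolar doses.
4. Give each medium its own vehicle wells and cell-free blanks. Percent viability is 100 × (treated − blank) / (vehicle − blank).
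5. Divide the EC50 with BME by the EC50 without it. If the BME arm never drops to half viability, use the top dose as the numerator and report a lower bound. Take working doses from the BME-free curve.
6. Verify ferroptosis by rescue with 1 µM ferrostatin-1 or liproxstatin-1 and by BODIPY-C11 oxidation. Use a GFP-free line for the dye, because your reporter overlaps its signal.

If the cells cannot do without BME, killing may be weak or absent, and survival does not establish intrinsic resistance. For a drug-independent test, maintain GPX4 knockout cells in ferrostatin-1 and then withdraw it.

Erastin may still fail after BME removal, because these neurons can lack Slc7a11, which encodes its target. Measure that transcript before interpreting a negative result.

Evidence for BME protection is limited and mixed across labs, so let step 5 decide for your cultures. Radical scavenging is the suggested explanation, but inactivation of RSL3 has not been excluded.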